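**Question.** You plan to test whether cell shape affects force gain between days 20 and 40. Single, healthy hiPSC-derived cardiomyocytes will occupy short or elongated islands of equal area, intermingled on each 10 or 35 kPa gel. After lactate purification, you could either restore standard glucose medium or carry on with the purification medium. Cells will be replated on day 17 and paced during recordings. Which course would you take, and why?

**Model answer.** Variation between gels might seem the chief threat, but both shapes share every gel. More important is that the outcome is a change over weeks. A condition that raises the starting value need not sustain it, and if it also shortens survival, the final value comes from a more heavily selected group.

Restoring glucose can do both. It gives larger, stronger cells on day 20, which can then weaken and die earlier, particularly at 35 kPa. Force ratios would be depressed, and a shape capable of supporting growth might appear to offer none. Cells kept in lactate can instead gain modestly on soft gels and plateau on stiff ones. A shift towards oxidative metabolism is a possible, unproven explanation.

I would therefore carry on with the purification medium, which can sustain single cells through day 40 with no glucose recovery. It consists of glucose-free RPMI 1640, glutamine, B27 with insulin and 4 mM sodium DL-lactate. I would include 5 µM Y-27632 and 5% KnockOut Serum Replacement for the 24 hours after replating, then feed every two days. For each shape, I would report retention and the geometric mean of each cell's force relative to day 20. As laboratories have not all seen the same benefit, I would verify continued lactate against glucose in the first batch, at both stiffnesses and out to day 40.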